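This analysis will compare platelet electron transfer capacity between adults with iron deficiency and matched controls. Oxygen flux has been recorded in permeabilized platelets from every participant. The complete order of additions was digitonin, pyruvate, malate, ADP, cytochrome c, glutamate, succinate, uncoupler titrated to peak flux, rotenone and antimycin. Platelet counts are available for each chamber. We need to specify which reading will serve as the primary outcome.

The usual choice is the highest uncoupled plateau with all substrates present, and we will use it. That reading can underestimate capacity in permeabilized platelets or blood mononuclear cells when 0.5 mM octanoylcarnitine is added during uncoupled respiration on NADH-linked substrates. Our chambers received no octanoylcarnitine, so no separate run or correction for it is needed. We will take the plateau before rotenone, subtract antimycin-resistant oxygen consumption, normalize to platelet count, and compare the resulting values between the groups.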